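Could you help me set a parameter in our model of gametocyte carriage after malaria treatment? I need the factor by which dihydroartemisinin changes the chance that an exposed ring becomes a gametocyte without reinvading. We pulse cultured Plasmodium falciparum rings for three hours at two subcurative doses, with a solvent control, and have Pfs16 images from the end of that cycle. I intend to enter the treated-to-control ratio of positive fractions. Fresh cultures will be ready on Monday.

Base that parameter on gametocytes that visibly develop. In drug-exposed rings, Pfs16 positivity can climb with no detectable gain in gametocytes, possibly because some sexual genes switch on without further development. Your model would turn that signal into carriage that may not exist. Solvent controls cannot exclude this, and selecting cells with one nucleus may still admit stalled asexual parasites.

Run Monday's cultures as follows.

1. Use doses that most parasites survive, checked in parallel cultures left free to multiply. Heavy killing makes the estimate unreliable.
2. Pulse on day 0, wash, and add N-acetylglucosamine to halt asexual multiplication.
3. Record total parasitaemia in every arm on day 1, before schizont rupture.
4. Make Giemsa smears on day 4, roughly 96 hours after invasion. Count unmistakable D-shaped or elongated gametocytes per red cell, leaving out doubtful round forms. Your parameter depends most on this count.
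5. Compute percentage conversion as 100 × day-4 gametocytaemia / day-1 parasitaemia. Keep gametocytaemia alongside it, because a falling denominator can lift the rate.
6. Smear all arms again later to detect delayed development. If available, an early reporter such as gexp02 helps identify conversion followed by death.
7. Stain for Pfs16 at about 48 hours in aliquots of the same cultures, held with ML10 to prevent egress. Label this result marker positivity.
8. Calculate treated-to-control ratios for each readout across independent cultures.

Give the model the morphological ratio and its uncertainty, noting that it reflects gametocytes surviving to be counted. If only Pfs16 rises, induction has not been demonstrated, so keep a factor of one as the no-induction reference.

Do not rescale your old images with a correction factor. Evidence for the mismatch is thin, and its usual size and cause are unknown. Other stages, other drugs and next-cycle conversion need their own estimates.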